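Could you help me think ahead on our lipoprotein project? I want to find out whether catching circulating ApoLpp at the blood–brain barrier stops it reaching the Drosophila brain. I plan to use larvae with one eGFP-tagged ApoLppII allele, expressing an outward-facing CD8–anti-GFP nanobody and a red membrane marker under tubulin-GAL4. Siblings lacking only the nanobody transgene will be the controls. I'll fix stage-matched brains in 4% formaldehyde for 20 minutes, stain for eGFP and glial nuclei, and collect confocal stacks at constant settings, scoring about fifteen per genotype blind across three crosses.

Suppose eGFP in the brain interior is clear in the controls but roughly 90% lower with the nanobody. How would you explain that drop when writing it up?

The obvious reading is that nanobody on the barrier glia catches tagged ApoLpp and stops it crossing. The siblings share the driver, red marker and tagged allele, so those cannot explain the drop. They don't share the burden of the nanobody, but one more membrane protein is unlikely to cut entry by 90%.

What does undo that reading is where the nanobody is made. Tubulin-GAL4 is active almost everywhere, including the fat body, which produces most ApoLpp. The nanobody can bind the tagged protein in the secretory pathway and on those cells' surfaces, and other tissues will mop up what escapes. Little may ever reach the barrier, which would give the same dim interior.

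To test the barrier itself, use a subperineurial glial driver such as moody-GAL4, confirm that haemolymph eGFP is preserved, and look for accumulation at the brain surface. From the present design, you can write that body-wide trapping reduces tagged ApoLpp in the brain, quite possibly by retaining it at its source, but you cannot assign the drop to capture at the barrier.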